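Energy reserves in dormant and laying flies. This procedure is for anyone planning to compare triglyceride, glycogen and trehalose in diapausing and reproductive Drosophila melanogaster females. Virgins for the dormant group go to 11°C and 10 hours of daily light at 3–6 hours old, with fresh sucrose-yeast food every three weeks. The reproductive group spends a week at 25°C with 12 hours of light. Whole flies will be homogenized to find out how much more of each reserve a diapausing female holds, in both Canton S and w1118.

The usual approach is to harvest after any convenient spell of cold and label the tube "diapause". However, many of those females may be carrying yolk, whose lipid enters the homogenate. In Canton S, expect yolk in about half at 1–2 weeks, fewer than a tenth at 3 weeks, half at 6–9 weeks and roughly 70% at 12 weeks, all without rewarming.

1. Map arrest over time in each background before assaying, because strains differ. In w1118, yolk incidence climbs throughout and is near 40% at 3 weeks. Its dilp5 and dilp2-3 mutants remain more arrested than either strain through 9–12 weeks.
2. Randomly assign one eclosion cohort to at least four vials per date, with about ten females each. This keeps batch differences from masquerading as changes over time.
3. Dissect at weeks 1, 2, 3, 6, 9 and 12 under coded labels, so that expectations cannot sway the scoring.
4. Start by counting any female with an oocyte at stage 8 or beyond as positive. Write down the stages too, since one yolky oocyte and a mature ovary otherwise score alike.
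5. Score newly eclosed females, which should all be negative, and the week-old warm females, which should all be positive. These check the extremes, though not borderline calls.
6. Plot vials separately. They must agree well enough to tell a dip from a rise or a flat line.
7. Harvest for the assays at the dip if there is one, or anywhere within a span that stays low. A steady rise offers no trough, so report yolk incidence beside the metabolite values, or change strains if deep arrest is essential.

If only one date is affordable, use Canton S at 3 weeks for the diapause comparison, and report any w1118 samples as cold-held females with their measured yolk incidence.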